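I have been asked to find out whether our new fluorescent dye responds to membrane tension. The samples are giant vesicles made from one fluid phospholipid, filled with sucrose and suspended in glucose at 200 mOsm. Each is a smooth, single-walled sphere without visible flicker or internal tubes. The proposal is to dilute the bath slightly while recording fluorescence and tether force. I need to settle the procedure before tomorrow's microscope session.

First I should check for spare membrane, because that decides whether swelling will raise tension. In folded cells such as neutrophils, mild swelling can draw out stored area while tether force stays flat. Labs report mixed results on that, so anyone using cells should test their own. My vesicles are already smooth spheres with no flicker or tubes. They have essentially nothing to unfold, so incoming water will stretch the bilayer, and I can go ahead as proposed.

The steps must be small. From A/A₀ = (V/V₀)^(2/3), a 1% volume gain requires about 0.7% more area, and bilayers rupture at a few percent. I will dilute in steps of about 0.25% and cover the chamber to limit evaporation.

After each step settles, I will record fluorescence and force F on the same vesicle. I will calculate tension as T = F²/(8π²κ), using this lipid's bending rigidity κ, and discard vesicles that leak. Then I can plot the dye signal against tension as usual.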